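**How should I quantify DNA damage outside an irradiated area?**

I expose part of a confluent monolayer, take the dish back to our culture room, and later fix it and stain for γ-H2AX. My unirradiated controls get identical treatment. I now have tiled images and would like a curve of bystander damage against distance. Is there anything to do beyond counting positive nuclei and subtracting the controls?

**Best answer**

Yes, and the biggest change comes before any counting: stop taking the dish back. That trip can reduce damage millimetres from the field. You might expect stirring to help delivery, but the cells seem to work as repeaters, each making more signal for its neighbours. Stirring likely washes their messengers into the bulk medium. Your controls never had that radiation-induced signal, so identical treatment does not cancel the loss.

1. Arrange warming at the irradiator and leave the dish untouched until you fix it. Any drugs go in before exposure, and the medium stays on.
2. If some dishes must travel, pair them with dishes that stay put. Give both groups shams and fix at the same interval.
3. Find the field using radiosensitive film underneath, taking two thirds of peak intensity as its edge. Make sure a dose the film can only just detect gives no response.
4. Score each distance bin as 100 × positive nuclei / all nuclei, minus the sham percentage. Expect modest scores, from a few percent to around a tenth, and validate your tiles against foci at high magnification.
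5. Within a band chosen beforehand, subtract the travelling group's excess from the stationary group's. That is your handling bias. Scaling to the edge helps compare shapes, but save the unscaled numbers too.
6. Try several doses and fixation times. The peak may take hours, and more dose may add little.
7. Probe the mechanism with purinergic or hemichannel blockers. Because bath drugs also act inside the field, use local electroporation of impermeant calcium, IP3 or reactive oxygen inhibitors, with vehicle controls, to target bystanders alone.

Until you have that comparison, describe your curve as probably too low. The evidence is narrow and offers no standard multiplier. It may not extend beyond early responses in confluent brain endothelium, or to medium-transfer work.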